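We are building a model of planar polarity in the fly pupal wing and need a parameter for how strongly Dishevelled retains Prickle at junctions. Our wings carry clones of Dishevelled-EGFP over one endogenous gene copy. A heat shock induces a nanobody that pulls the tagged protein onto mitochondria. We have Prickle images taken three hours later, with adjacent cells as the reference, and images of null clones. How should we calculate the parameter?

Start from what produces the signal. Let C(x,t) be cytoplasmic Prickle at cell position x and time t after induction. It equals a baseline B plus an excess R(x,t), which is the protein released and not yet recaptured. Your comparison gives:

C(clone,t) − C(neighbor,t) = R(clone,t) − R(neighbor,t).

This reports the full release only if nothing has been recaptured and the neighbor has released nothing. However, Prickle can return to membranes within an hour, shrinking the first term. Release can also spread distally into cells without the tag, enlarging the second. Strong retention can therefore yield a parameter near zero.

Genetics cannot supply the missing value. Sequestration can disrupt complexes despite the untagged copy, while null clones can keep Prickle junctional, possibly through adaptation. You need new samples that capture R early and B far away.

1. Induce for 90 to 120 minutes at 38°C, since longer shocks kill pupae. Include uninduced, heat-only and nanobody-without-target controls.
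2. Fix immediately, then hourly.
3. Measure C in a fixed-size circle clear of membranes, cell by cell outward from the clone, keeping proximal and distal sides separate.
4. Take B where each profile reaches baseline, calculate R = C − B, and average per wing.
5. Score asymmetry separately, because returning Prickle may be unpolarized.
6. Photobleach several partners and calculate stable amount = prebleach intensity × (1 − normalized recovery plateau).
7. Repeat with zero, one and two untagged copies, and stain for where that protein goes. Evidence for dominance is limited to one copy in this tissue, and two might buffer better.
8. Confirm by protease cleavage, checking that total partner levels, E-cadherin and the cytoskeleton are unchanged.

Fit release, recapture and coupling between cells to the whole R(x,t) profile. Do not enter the untagged fraction as working Dishevelled without evidence that it still functions.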